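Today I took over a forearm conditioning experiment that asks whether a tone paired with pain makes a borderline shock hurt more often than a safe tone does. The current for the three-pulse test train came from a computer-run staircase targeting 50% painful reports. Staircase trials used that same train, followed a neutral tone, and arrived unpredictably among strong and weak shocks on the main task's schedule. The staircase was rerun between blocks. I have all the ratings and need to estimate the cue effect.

My first question is whether the calibrated level should carry over to testing. It can fail badly when people adjust the current themselves. A shock that they control and anticipate probably hurts less than one sprung on them among painful trials, so a supposedly borderline stimulus ends up hurting most of the time.

Here, though, the computer chose the currents throughout. Participants could not anticipate the calibration shocks any better than the test shocks, the strong trains were already present, and the pulse count stayed the same. The change in circumstances that would worry me never happened. I see no reason for a downward correction, which could only push a borderline stimulus toward being painless.

I'll use the staircase values as they stand. For each person, I'll calculate the fraction of test trials rated painful after each tone and subtract the safe-tone fraction from the pain-tone fraction. Then I'll report the mean difference with its confidence interval. As routine checks, I'll confirm that both tones shared the same current within each block and tabulate ratings by block to look for drift.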